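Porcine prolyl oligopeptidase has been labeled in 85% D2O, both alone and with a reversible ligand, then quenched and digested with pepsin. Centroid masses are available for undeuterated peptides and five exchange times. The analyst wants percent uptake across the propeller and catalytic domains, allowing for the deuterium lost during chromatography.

Let a peptide have undeuterated mass m0, maximum mass gain D and label retention r. At exchanged fraction f, its mass satisfies m − m0 = fDr. Complete exchange gives mFD − m0 = Dr. Division yields

percent uptake = 100 × (m − m0)/(mFD − m0).

Because r differs among peptides, cancellation requires the identical peptide in the control. Simply incubating this enzyme in 6 M guanidine can violate that requirement. Despite favoring short substrates, it can cleave itself after proline and alanine, leaving no mFD for peptides spanning those cuts.

It follows that catalysis must stop before unfolding begins. Try a 13-fold molar excess of tight-binding inhibitor for 30 minutes at 25 °C, and assay for residual activity.

A covalent adduct, however, changes the catalytic peptide, violating the same requirement. Hence a second, solvent-only tube is needed. Incubate both with reductant in 6 M deuterated guanidine, at 85% D2O, for three hours at 25 °C. Take vulnerable peptides from the first and the catalytic peptide, if intact, from the second.

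Neither the extent of loss nor the necessary dose is established, so compare both tubes' intensities with the undeuterated reference.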